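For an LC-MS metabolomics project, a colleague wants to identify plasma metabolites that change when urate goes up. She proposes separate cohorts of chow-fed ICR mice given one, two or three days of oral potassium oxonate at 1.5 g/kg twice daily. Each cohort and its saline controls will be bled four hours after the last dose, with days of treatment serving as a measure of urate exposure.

Most people would start as she does, with a large oral dose of uricase inhibitor. However, none of these three durations detectably increases four-hour plasma urate in ICR mice on chow. She could end up attributing oxonate's other effects to urate.

I suggest including 1.5 g/kg inosine in every gavage, freshly suspended with the oxonate in saline at 5 mL/kg. That brings plasma to around 120 µM, the floor of the human normal range. She should retain saline, include each compound separately, and use measured urate as her exposure.

Why does the inhibitor fall short? It probably leaves some uricase working, but this has not been established. Urate could also rise and subside before collection. Bleeds at about one, two, four and eight hours, against saline, would reveal a usable early window without identifying the mechanism. The combination raises urate whichever account is right.

That check is worthwhile because labs disagree, and a seven-day oral course does elevate serum urate in Kunming mice, with renal injury. Unless it reveals enough of a rise from oxonate alone, she should add inosine.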